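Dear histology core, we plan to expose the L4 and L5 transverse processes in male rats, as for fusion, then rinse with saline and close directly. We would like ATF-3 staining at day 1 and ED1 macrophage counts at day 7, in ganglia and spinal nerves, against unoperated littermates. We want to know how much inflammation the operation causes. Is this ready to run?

Dear colleague, crediting a response to a procedure is risky when it includes a supposedly inert material, whose activity gets counted with the rest. In HIV cell assays, the stimulant given to both test and control cultures can itself lower the viral readout in some donors.

The spinal equivalent is buffer-soaked collagen sponge, which draws macrophages into nerves and ganglia it probably doesn't touch. ATF-3 won't reveal this, because surgery alone raises it equally.

That requires an implant, however, and you close without one. Your rats receive surgery alone, so their excess over littermates is the surgical effect. Go ahead with both groups, and we will report ED1-positive cells per area in each tissue.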